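Does adding a repressor guarantee silence? Fly anatomists use GAL80 to switch off a label in unwanted neurons, yet whole groups can stay lit, probably because repressor and activator levels vary between cells. Their branches then get credited to the target neurons. A block that succeeds in one cell type has to be seen working in the next.

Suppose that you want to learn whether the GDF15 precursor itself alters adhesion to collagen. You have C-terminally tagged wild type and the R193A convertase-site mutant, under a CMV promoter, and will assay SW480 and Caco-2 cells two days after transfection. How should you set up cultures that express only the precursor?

This job assigns an effect by exclusion, trusting one intervention to remove the alternative in every cell type. Wherever the removal is partial, whatever survives gets counted as the thing of interest.

R193A is your repressor, and mature protein is the neuron that stays lit. Any change in adhesion that it causes would be attributed to the precursor. The mutation works in SW480, but Caco-2 still makes mature-sized protein. A second convertase motif at residues 209–212 may be responsible, though this is untested. Unlike a neuron with distinctive branches, that product would be hard to recognise, being under 2 kDa smaller than normal mature GDF15.

1. Scan the entire precursor, including the mature domain, for two arginines separated by two residues.
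2. Express empty vector, wild type and R193A in each line.
3. Blot reduced conditioned medium for the tag, looking for precursor at 35–40 kDa and mature protein at 12–15 kDa. Lysates show mostly precursor even with wild type.
4. Divide mature signal by mature plus precursor, comparing constructs within each line.
5. Where the mutant's fraction isn't negligible, change the line, or test a double mutant for both secretion and cleavage.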